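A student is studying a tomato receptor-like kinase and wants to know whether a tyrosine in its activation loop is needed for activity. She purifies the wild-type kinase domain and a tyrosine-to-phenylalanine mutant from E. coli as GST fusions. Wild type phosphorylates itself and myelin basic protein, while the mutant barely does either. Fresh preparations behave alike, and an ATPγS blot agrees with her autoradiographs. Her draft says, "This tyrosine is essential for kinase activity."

**1. Do her results support that sentence?**

They support only a provisional statement that the mutant is nearly inactive as a GST fusion. A conservative activation-loop mutant can fail with GST and work with MBP, even when wild type works with both. GST dimerizes and might exaggerate a defect, whereas MBP might stabilize a marginal protein and conceal one. Her repeats and her second detection method all used the same construct, so they could not reveal this. Evidence for the effect is narrow, and its cause and frequency are unknown, so she needs to test her own kinase.

**2. What should she do before making any more substitutions?**

She should prepare wild type, mutant and a kinase-dead control in parallel with both GST and MBP. She should also cleave part of each preparation and remove the tag, remembering that folding or phosphorylation differences acquired during expression may persist.

Next, she should measure autophosphorylation and substrate phosphorylation side by side, using equal molar kinase concentrations within the linear range. For each format and readout, she calculates:

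Relative activity = (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate)

Differences between formats must be judged against the variation between independent preparations.

**3. How should she reach and check a verdict?**

Values consistently near zero mean that the residue is required in vitro. Consistently retained activity means that phenylalanine is tolerated. If formats disagree, she should report a construct-dependent effect and examine aggregation, stability and activation-loop phosphorylation, without assuming that either tag gives the native answer.

She can then express the mutant from its native promoter in null plants, alongside a wild-type rescue with comparable protein levels. Failure to complement could reflect either a catalytic or a regulatory defect. Any claim that the tyrosine is phosphorylated needs direct detection, since aspartate or glutamate may simply disrupt the loop.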